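Recovery can wipe out a difference before anyone measures it. I've met this twice in today's reading.

Low antibiotic doses shift the bacterial community in fish-tank water, yet soon after dosing stops it resembles controls again, possibly because water changes remove drugs and bacteria. A late sample conceals the disturbance.

Similarly, blocking protein synthesis suppresses some stimulated genes at first, but their RNA catches up, probably through stress signaling and lost feedback. Measured late, they seem never to have needed new protein. The mechanisms differ, but both endpoints hide a history.

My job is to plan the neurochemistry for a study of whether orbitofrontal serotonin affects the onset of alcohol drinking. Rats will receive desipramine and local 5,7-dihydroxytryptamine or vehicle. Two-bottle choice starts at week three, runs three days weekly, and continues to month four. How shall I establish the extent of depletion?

I too have an early event and a distant finish. Brains from month four would be my washed-out water or caught-up RNA, and I might conclude that the infusion did nothing. The timing is particular to the region: orbitofrontal serotonin, roughly 80% depleted at three weeks, can be fully restored by about three months, whereas medial prefrontal recovery is partial.

I can't resample a brain as I could a tank. I'll add identically infused rats with their own shams, collect them as drinking begins, and size the groups for an 80-point deficit using our assay's variance. In the drinkers, I'll expect near-sham serotonin and exclude none on that basis.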